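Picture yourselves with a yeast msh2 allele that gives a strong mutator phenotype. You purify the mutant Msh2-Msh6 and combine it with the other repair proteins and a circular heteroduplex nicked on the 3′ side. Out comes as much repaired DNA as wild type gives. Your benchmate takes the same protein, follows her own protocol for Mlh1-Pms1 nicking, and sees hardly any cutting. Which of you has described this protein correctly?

Possibly you both have, so compare your salt before you blame the protein. For everything you pipetted, multiply its salt concentration by its volume. Add those up and divide by the reaction volume. Remember the protein stocks, because they can bring in tens of millimolar.

Why does this matter? At an ordinary 100 mM KCl, a mutant can look entirely normal, yet barely activate the endonuclease at 140 mM. Perhaps low salt steadies a weakened contact, though that is unproven. And your repair can depend fully on active Mlh1-Pms1 while this is happening.

So do both assays at both totals, with wild type alongside, at least three times. Should wild type falter at 140, come down to the highest concentration that leaves it intact. Subtract background from both signals and divide mutant by wild type. If salt explains the disagreement, raising it will spoil your mutant's repair, and lowering it will rescue her nicking. Look for both reversals. The evidence behind 140 is narrow, so treat that number as a place to begin.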